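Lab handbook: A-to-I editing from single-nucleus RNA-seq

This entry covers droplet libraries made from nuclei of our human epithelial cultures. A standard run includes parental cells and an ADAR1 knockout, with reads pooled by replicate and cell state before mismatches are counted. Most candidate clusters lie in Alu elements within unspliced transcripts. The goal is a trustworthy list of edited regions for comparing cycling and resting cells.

Simply subtracting the knockout's calls would strip genuine intronic editing from the list. Nuclei are rich in the pre-mRNA that ADAR2 edits, and it can preserve up to roughly half of a typical cluster's signal without ADAR1.

1. Include ADAR1/ADAR2 double knockout nuclei, because these establish the background. Without them, leave unexplained persistent calls unresolved.
2. Find clusters in pooled parental reads, merging same-type mismatches within 100 nucleotides and requiring five sites. This suppresses scattered errors but sacrifices isolated editing.
3. Calculate E = G/(A+G) for each region, genotype and cell state. Skip sparse regions, since dropout can resemble lost editing.
4. Accept clusters reduced by at least 85% in the double knockout, regardless of the single knockout. Reject unchanged clusters, which need neither enzyme, and flag the others as ambiguous.
5. Reserve the single knockout for ADAR1 dependence, [E(parental) − E(single)]/[E(parental) − E(double)]. Separate introns from UTRs, because their dependence can differ.
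6. Search each knockout independently for editing-type clusters in excess of C-to-T and G-to-A. Other groups see varying residuals, so ours must be measured. Expect no excess in the double knockout.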